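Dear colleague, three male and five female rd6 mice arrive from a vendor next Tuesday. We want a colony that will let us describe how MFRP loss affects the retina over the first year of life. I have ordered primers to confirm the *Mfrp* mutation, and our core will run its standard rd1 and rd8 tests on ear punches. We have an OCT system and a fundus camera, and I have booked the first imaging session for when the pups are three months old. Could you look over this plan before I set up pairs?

Add a test for *Pde6b* rd10 before you pair anything. It has turned up in commercially sourced rd6 mice, and your core's rd1 test will pass carriers because it targets exon 7. Homozygous pups lose their outer nuclear layer by six weeks, which you could wrongly attribute to MFRP loss. Nobody knows how widespread this is, but checking costs one amplicon per mouse.

1. Amplify exon 13 from all eight animals and Sanger sequence c.1678C>T. Reading the coding strand, accept C alone. A mixed C/T peak identifies a carrier, and T alone identifies a homozygote.
2. Pair only rd6 homozygotes free of rd1, rd8 and rd10. Replace carriers, or mate them to noncarriers and keep the clean pups.
3. Store founder DNA, and apply the same tests to future shipments.
4. Bring OCT forward to four and six weeks. Severe thinning or detachment in some pups suggests another mutation, possibly one you have not tested for. Continue checking subsequent generations.

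If unexplained cases appear, send affected and unaffected relatives for roughly 30-fold genome sequencing instead of guessing a gene.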